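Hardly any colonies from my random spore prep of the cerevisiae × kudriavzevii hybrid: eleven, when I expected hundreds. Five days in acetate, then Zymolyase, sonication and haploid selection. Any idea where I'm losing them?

You're probably losing them to hybrid sterility. These species are too diverged to cross over properly, so chromosomes missegregate and typically 1% or fewer of the spores are viable. Unless your estimate allowed for that, eleven is unsurprising.

I'd consider the causes in this order.

1. The spores are mostly dead. Count them in a haemocytometer and plate 10^4, 10^5 and 10^6 per plate, allowing for each selected marker roughly halving recovery.

2. Few cells sporulated. Count asci before digestion, and if they are scarce, try seven to ten days at 20 to 23 °C, since kudriavzevii prefers the cold.

3. Survivors are slow. Many are aneuploid, so incubate at 23 to 25 °C for at least a week, and keep your current plates.

4. The prep is losing spores. They stick to plastic, so include about 0.01% Triton X-100, sonicate briefly on ice, and count before and after.

The quickest test is to process a cerevisiae diploid with the same markers alongside, plating both on YPD and selective medium. If the control recovers well and the hybrid has plenty of spores, just scale up fiftyfold.

Check survivors by mating type PCR and a few species-specific markers, because rare diploids escaping selection can dominate when viable spores are so scarce. If scaling isn't enough, repressing SGS1 and MSH2 during meiosis greatly helps cerevisiae × paradoxus hybrids, though it may do less for your more divergent pair.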